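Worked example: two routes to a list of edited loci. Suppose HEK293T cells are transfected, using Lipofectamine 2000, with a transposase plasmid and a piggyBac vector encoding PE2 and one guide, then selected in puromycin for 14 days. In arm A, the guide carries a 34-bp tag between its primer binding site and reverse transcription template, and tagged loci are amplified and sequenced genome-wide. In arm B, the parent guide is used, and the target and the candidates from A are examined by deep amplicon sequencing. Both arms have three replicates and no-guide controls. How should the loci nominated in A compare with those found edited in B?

Both guides share the spacer, primer binding site and templated homology, so they face the same requirements for binding, nicking, priming and flap annealing. The main question is whether the tag changes which loci are edited. It lengthens reverse transcription from roughly 10 to 20 nucleotides to roughly 45 to 55, and requires repair to accept an insertion. That could lower efficiency severalfold, and by different amounts at different loci. To produce a substantially different list, however, it would have to override the sequence recognition that both guides share. Its likelier effect is the loss of the weakest sites.

Time could also be limiting if the editor disappeared before slow events accumulated. A transient plasmid fades within a few days, whereas integrated, selected piggyBac supplies editor for 14 days, or roughly a dozen divisions. This helps the slower tagged reaction. Strong sites may approach a plateau, so tag counts should not be read as proportional editing frequencies.

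The detection limits also differ. Tag-selective PCR can plausibly recover a few events among tens of thousands of genomes, while ordinary amplicon sequencing struggles to distinguish substitutions below roughly 0.1%. A site edited at 1% should therefore appear in both arms, whereas one at 0.01% may appear only in A. The no-guide controls establish that background at each locus.

The two arms should agree on the target and the appreciably edited candidates, with broadly similar ranking, while some weak nominations will probably remain unconfirmed in B. The tagged guide is thus a reasonable stand-in for nominating sites. Because B examines only the target and A's candidates, its confirmed off-targets will necessarily be a subset of A's list. The comparison gives a validation rate, but cannot show how many loci A missed.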